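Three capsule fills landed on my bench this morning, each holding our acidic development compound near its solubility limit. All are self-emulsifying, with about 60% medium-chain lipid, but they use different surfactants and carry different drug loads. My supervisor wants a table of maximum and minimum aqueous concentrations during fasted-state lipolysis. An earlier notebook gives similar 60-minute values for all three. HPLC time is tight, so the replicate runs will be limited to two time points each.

Those similar endpoints tell me little about the minima. In fills like these, drug can drop into a temporary dense oil, along with some solid, as soon as digestion gets going. Part of it comes back later. Three fills could finish together after passing through very different troughs.

My two slots should therefore go to the last moment before enzyme and roughly 5 minutes after it. The former should give the maximum, because the finely emulsified drug stays in the supernatant. One scouting time course per fill would be worth requesting, since the timing has little support beyond a single acid and its salts.

I will stop lipase activity as each aliquot comes out, use identical spins, and draw from above the sunken oil. Percent aqueous is 100 × supernatant concentration / uncentrifuged concentration, with both on the same dilution basis. Because the loadings differ, the table must compare absolute concentrations, corrected for enzyme and titrant volumes.

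If a supposed minimum comes back close to its total, I will examine the whole curve before reporting it.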